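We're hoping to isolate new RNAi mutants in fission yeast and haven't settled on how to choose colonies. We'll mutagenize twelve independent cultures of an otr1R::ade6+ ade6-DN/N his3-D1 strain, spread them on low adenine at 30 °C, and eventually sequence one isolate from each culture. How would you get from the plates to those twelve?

Sequencing siblings is the common fear, but one isolate per independent culture rules it out.

You still have to recognize a molecular defect by an outward trait. Such traits reflect the rest of the genotype too, so the most striking individuals may have a different defect from the one sought. On your plates the eye will go to white colonies, and you could spend all twelve genomes on chaperone, transcription or pigment mutants.

Canonical silencing mutants approach white with ade6-m210, but with ade6-DN/N, clr4∆, dcr1∆ and ago1∆ can be a definite pink. Further whitening, whose basis in chaperone and transcription mutants is unknown, does not signal greater heterochromatin loss.

Since laboratories don't all agree, establish the shade yourself by growing the parent and clr4∆ with your allele for four days on the same medium. Pick several matching colonies per culture and restreak them. Don't rank by growth without adenine, which favors chaperone mutants. Keep those whose tlh stays largely silent by RT-qPCR, then sequence isolates that retain H3K9me2 at tlh and roughly a third to a half of the normal signal at dg.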